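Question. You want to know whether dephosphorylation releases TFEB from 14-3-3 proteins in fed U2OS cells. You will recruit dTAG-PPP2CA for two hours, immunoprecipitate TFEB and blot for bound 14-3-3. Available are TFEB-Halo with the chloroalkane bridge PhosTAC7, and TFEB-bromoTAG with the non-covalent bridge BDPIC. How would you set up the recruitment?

Model answer. The experiment assumes that the tool changes a protein's state while leaving its quantity alone. Anything that binds a protein may also alter its abundance, and every signal that depends on it then changes too. Here, less TFEB would bring down less 14-3-3, imitating release.

Which tool does this has to be established for each target. PhosTAC7 makes TFEB-Halo fade with increasing dose, for unsettled reasons, without the gel shift that marks dephosphorylation. Through BDPIC, the same enzyme shifts TFEB quickly.

I would therefore use TFEB-bromoTAG, titrating BDPIC around 100 nM in cells matched for active PPP2CA, the inactive H118Q mutant or dTAG alone. In the input lysates, I would check that total TFEB holds steady and that faster migration requires both compound and active enzyme. Only then would I measure 14-3-3, dividing it by the TFEB recovered.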